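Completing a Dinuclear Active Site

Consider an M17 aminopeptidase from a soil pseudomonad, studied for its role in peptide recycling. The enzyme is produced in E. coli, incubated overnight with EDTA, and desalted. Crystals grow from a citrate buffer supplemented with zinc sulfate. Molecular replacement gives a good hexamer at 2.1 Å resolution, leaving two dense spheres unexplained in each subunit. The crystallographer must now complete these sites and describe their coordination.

To an experienced eye, the significant fact is that this enzyme accepts several divalent ions and first met them inside E. coli. Host manganese can survive chelation and resist replacement at both positions. Evidence for such retention is too sparse to give a frequency, so each structure needs its own measurement.

Routine validation cannot supply it. Mn²⁺ has 23 electrons against 28 for Zn²⁺, a deficit readily absorbed by occupancy or B-factor. Restraints conceal its roughly 0.1 Å longer bonds, and both elements scatter anomalously near 1 Å.

Begin with an X-ray fluorescence spectrum, preferably after back-soaking to remove dissolved zinc. Emission at 5.90 keV indicates manganese, and emission at 8.64 keV indicates zinc.

The decisive measurement straddles the zinc absorption edge at 1.283 Å. Collect from a single crystal at 0.98 and 1.305 Å without merging Friedel mates, then compute two anomalous difference maps using refined model phases and identical resolution limits. Peak height roughly follows occupancy times f″, so each site yields a diagnostic ratio:

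R = peak at 1.305 Å / peak at 0.98 Å.

Zinc gives about 0.5/2.5, or 0.2, whereas manganese gives about 2.1/1.3, or 1.6. Intermediate values may reflect mixed occupation. Because the datasets differ in noise, calibrate against sulfur where it is visible. Iron, cobalt, nickel, and copper also give rising peaks, so interpret R alongside the spectrum, and bracket additional edges (1.896 Å for manganese) if ambiguity remains.

Only then refine, using the identified element's scattering factors and oxygen distances of 2.15–2.2 Å for manganese or 2.0–2.1 Å for zinc. Metal and ligand B-factors should agree, and residual density should be flat. Citrate may deplete either site, so treat their occupancies independently.

Without further diffraction data, the assignment remains provisional and should draw on metal-to-sulfur peak comparisons and elemental analysis. Even a firm identification leaves the physiological cofactor open.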